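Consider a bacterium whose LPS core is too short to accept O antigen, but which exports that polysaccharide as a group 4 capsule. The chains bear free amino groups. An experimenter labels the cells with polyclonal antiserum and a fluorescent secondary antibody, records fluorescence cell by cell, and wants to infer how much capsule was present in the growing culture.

Most people would begin with live cells, reasoning that aldehydes attack amino groups and could spoil the antigen. But the cytometer sees only polymer that lasts through preparation. Roughly, F − B = k × C × r × e, where F is mean fluorescence, B is secondary-only background, k is a constant, C is the original capsule, r is the fraction retained, and e is the fraction still recognizable.

Live staining protects e. Without an LPS tether, however, r can be small and variable, which mimics a low, fluctuating C. Formaldehyde probably raises r by bridging the amino groups to nearby chains and proteins, while e can remain ample for a polyclonal serum. Because discarded polymer cannot be recovered, the bridging must happen first.

The procedure follows: pellet gently once, suspend in PBS with 0.5% formalin, agitate overnight at room temperature, and afterward wash, label and calculate F − B.

This mechanism is inferred from one polymer and supplies no correction factor. Test whether fixation improves the signal in divided cultures without brightening polymer-negative or preimmune controls.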